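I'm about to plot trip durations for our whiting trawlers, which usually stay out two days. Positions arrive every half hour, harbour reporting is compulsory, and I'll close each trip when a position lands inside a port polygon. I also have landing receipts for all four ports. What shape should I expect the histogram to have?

Your definition gives each event only one way to qualify, so real events missing that evidence will be lost. Protein chemists likewise lose true partners by insisting that each must capture the other, when often only one direction works. Your equivalent is a call with no transmission. Expect a peak near two days, probably with a false tail at four or more from merged trips.

Even under compulsory reporting, roughly an eighth of trips can lack a port record at one end. Don't just flag them. Split where a boat vanishes inbound and returns outbound with spare time for a stop, using each port's own distance, speed and gap thresholds. Confirm with receipts, and extend both trips to the dock using distance divided by speed.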